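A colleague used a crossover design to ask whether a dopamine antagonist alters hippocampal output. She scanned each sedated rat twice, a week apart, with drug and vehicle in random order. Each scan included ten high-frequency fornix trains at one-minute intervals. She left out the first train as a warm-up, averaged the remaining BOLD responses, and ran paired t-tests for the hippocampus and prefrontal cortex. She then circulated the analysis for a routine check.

Pairing removes stable differences between rats, but a rat can change response state between scans. About half of such sessions begin with a lingering hippocampal response, a likely sign of afterdischarges. Their late hippocampal responses are larger, and prefrontal activation can be weaker. A rat that switches therefore contributes a state difference to its apparent drug effect, even with the warm-up removed.

She should restore that first train and normalize each hippocampal trace to its starting baseline, preserving sustained elevations. With treatment concealed, she should look for two clusters of recovery times and, if they exist, classify every scan separately. Each label covers both regions.

Next, she should express responses as percent change from the preceding 12 seconds, average trains five to ten, and fit amplitude ~ treatment × state with a random intercept for rat.

The report needs state counts under each treatment and a paired comparison of all rats, because a drug that changes the state can bias within-state estimates. The marker is indirect and rests on small samples, so electrophysiological confirmation would help.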